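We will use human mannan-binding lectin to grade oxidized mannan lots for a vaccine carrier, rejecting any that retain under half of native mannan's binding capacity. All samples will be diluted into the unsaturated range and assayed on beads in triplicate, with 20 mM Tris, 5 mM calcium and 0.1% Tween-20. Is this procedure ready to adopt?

Saturation is the obvious worry, and your dilutions dispose of it.

However, product and reference differ chemically while sharing one recipe, and such tests penalize whichever is further from its preferred conditions. Glial cells, for instance, seem poor sources of dopamine neurons in a medium also used for fibroblasts, but do far better in another. Here the calcium level favours your reference, so you could reject lots for a partly reversible deficit.

Revise the procedure first. Standard 5 mM calcium can understate oxidized mannan's relative binding even when it far exceeds the carboxylates. For uncertain reasons, 30 mM and above recovers a portion. Titrate representative lots and the reference at 5, 30 and 100 mM, and grade capacity where their ratio plateaus. Since the carrier is meant for the body, where calcium is too low for that recovery, also require adequate binding near 1.2 mM free calcium before accepting a lot.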